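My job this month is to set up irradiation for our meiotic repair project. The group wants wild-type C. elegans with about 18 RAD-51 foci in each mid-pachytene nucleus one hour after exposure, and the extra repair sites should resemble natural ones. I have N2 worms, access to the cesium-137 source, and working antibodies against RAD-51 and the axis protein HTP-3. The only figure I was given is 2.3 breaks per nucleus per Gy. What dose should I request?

Dividing 18 by 2.3 gives about 8 Gy, but that would probably leave me with only 10 or 11 foci. Break yields are inferred from crossover markers and mammalian cells, and visible foci rise about a third as fast, at roughly 0.7 per Gy. Including endogenous foci, I should anticipate about 12 at 10 Gy and 25 at 30 Gy.

My starting dose is therefore (18 − 5) / 0.7, or about 19 Gy, comfortably inside the 10 to 30 Gy range where that line applies. It rests on a single laboratory's work, and others have had mixed results, so I will check it here with 0, 10, 20, 30 and 45 Gy.

I will pick L4s, irradiate them 22 to 24 hours later, and fix after one hour. Every dose needs six or more gonads spread over two biological replicates. I will score only mid-pachytene, because including premeiotic or late pachytene nuclei would pull the average down. The intensely stained apoptotic nuclei near the mid-to-late transition must stay out too.

For counting, I will deconvolve stacks collected at 0.2 micrometer spacing. Where foci run together, I will divide the track's length by the average diameter of one focus.

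To see whether the sites look natural, I will trace HTP-3 axes and cut each into thirds. About 80% of foci should fall in the outer two, whereas uniform placement gives 67%. That pattern should survive 30 Gy but be essentially lost by 60 Gy.

Finally, I will read the dose for 18 foci off my curve and repeat it on an independent batch. Counts far below the break prediction will not by themselves make me blame the antibody. The reason for that gap is unsettled, so I will label the data as foci. Any change of recovery time, imaging or strain will mean calibrating again.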